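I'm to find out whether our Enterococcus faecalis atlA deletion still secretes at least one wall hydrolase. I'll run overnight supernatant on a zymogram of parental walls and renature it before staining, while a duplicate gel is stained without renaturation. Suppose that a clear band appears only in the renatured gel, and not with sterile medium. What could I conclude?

Some proteins mimic clearing by excluding dye, but those would show in the duplicate too. I also notice that the signal asks for more than the activity, since cut wall has to leave the gel. Indirect signals lose real positives, as when an engineered receptor drives feeding in mice without raising the usual neuronal activation marker, c-fos. Parental walls can hide weak hydrolases, probably because their cross-links withstand a few cuts.

That may well happen in my gel, but it would mislead me only if I argued from a blank or claimed a complete count. My question is whether any enzyme remains, and unseen ones cannot cancel a visible one. I'll use parental walls and, given that band, report that the mutant still secretes a hydrolase.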